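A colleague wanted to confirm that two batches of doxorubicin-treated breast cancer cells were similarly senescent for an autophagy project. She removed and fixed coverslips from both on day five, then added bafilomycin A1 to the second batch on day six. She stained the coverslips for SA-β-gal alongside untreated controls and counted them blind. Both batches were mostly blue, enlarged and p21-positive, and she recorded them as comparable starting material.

Her conclusion is sound. SA-β-gal becomes misleading when cells have already been exposed to bafilomycin, which can suppress staining for a week or more after removal. These coverslips were fixed the day before any was added, so the inhibitor cannot have affected them. Blue cells divided by total cells is the appropriate measure, and the enlargement and p21 give the usual corroboration. She should report that percentage for each batch, with its variation between coverslips and the untreated background, and keep the baseline result as recorded.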